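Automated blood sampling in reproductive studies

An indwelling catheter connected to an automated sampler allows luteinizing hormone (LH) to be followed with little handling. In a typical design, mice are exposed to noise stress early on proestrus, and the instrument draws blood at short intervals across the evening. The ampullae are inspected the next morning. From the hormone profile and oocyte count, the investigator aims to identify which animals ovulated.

However detailed, an evening profile describes only the hours sampled. A mouse that ovulated early may show flat LH, and her oocytes may already have travelled beyond the ampulla. An empty ampulla therefore calls for opening the entire oviduct with fine needles and recording both the number and the location of oocytes. Ovulation is scored as undetected only after both oviducts have been fully searched and found empty. Oocytes lower down suggest early release, although the evidence is limited, and earlier dissection of another cohort is needed to confirm it.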